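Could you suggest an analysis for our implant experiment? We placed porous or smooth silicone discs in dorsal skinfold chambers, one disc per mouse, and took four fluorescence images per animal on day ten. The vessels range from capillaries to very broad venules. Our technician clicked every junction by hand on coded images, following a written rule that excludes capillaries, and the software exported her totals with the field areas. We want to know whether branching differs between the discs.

Go ahead with the usual comparison. Broad venules can inflate counts when a model trained on chick membrane and fundus photographs traces them as meshes and marks forks repeatedly. Your junctions were all chosen by one blinded person, and the software only added up her clicks, so that error cannot arise.

Divide each count by its field area, average the four fields per mouse, and compare the disc types with mice as replicates. Report the difference with a confidence interval, and state that capillaries were excluded.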